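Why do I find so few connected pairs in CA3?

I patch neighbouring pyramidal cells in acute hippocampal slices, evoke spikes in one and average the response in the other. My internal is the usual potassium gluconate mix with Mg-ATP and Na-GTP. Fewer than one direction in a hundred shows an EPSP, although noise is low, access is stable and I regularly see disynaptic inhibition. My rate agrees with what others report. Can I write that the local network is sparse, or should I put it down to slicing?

Best answer: Hold off on both, because the recording itself may be hiding connections. A pipette approaching under positive pressure spills internal solution, and its ATP and GTP may suppress transmission before your first sweep. Rat CA3 can look 1% connected or less this way, yet roughly 4–5% connected with nucleotide-free pipettes or voltage imaging. Clean traces cannot exclude this, inhibition can stay healthy, and other labs with similar solutions may share the bias.

The decisive check is the first one below.

1. Interleave your usual internal with one lacking both ATP and GTP, in separate slices. Match age, temperature, subregion and spacing. Allow about 500 tested directions per solution to distinguish 1% from 4%. Keep pressure low, avoid repeated approaches and watch for rundown without nucleotides.
2. Divide connections by tested directions for each solution. Then divide the nucleotide-free rate by the standard rate, with intervals that allow for clustering by animal. A ratio clearly above one indicates masking.
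3. Fill and trace the cells. Frequent axon-to-dendrite contacts between apparently unconnected cells argue against severed axons, although not every contact is a synapse.
4. If possible, image a sparse, soma-targeted voltage indicator at 1 kHz and room temperature. Use only cells with at least ten spontaneous spikes as sources and targets. Average each target around the source's spikes and normalise to the target's own spike height.
5. Accept imaged responses that start within about 2 ms, rise quickly and decay slowly. Drop noisy directions and those with optical cross-talk, common within 50 µm, from numerator and denominator. Confirm that responses are absent in unconnected neighbours and vanish under AMPA receptor blockade. You will still miss weak connections.

The evidence is thin, the spill mechanism is unproven, and some preparations may be little affected, so don't apply a fixed multiplier. Until you have tested it, report a detection rate and state your internal.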